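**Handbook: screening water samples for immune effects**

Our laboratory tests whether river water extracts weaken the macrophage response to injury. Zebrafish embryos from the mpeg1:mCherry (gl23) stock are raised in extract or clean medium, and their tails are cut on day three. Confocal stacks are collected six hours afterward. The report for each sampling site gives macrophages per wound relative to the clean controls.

Red fluorescence at these wounds comes from macrophages and a subset of neutrophils. An extract that suppresses only neutrophils can therefore seem to harm macrophages.

1. Breed gl23 to mpx:GFP (i114), because red alone cannot separate the two.
2. Assign cells with both colors throughout their cytoplasm to the neutrophil total, since they behave as neutrophils.
3. Report red-only cells as macrophages, allowing green inclusions, which can be engulfed material.
4. Record the double-positive share for every extract and control. Expect roughly one labeled cell in seven, but rely on your own value, since that estimate is thinly supported.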